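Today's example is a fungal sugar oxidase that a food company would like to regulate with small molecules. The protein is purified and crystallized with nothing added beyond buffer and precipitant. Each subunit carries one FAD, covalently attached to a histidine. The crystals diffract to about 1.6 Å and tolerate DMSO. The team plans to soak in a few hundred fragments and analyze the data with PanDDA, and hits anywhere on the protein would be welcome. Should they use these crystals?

Yes, they should. Remember that PanDDA finds places where one crystal's density departs from the average of many. That becomes a problem when an enzyme has been crystallized without a cofactor that normally holds its loops in place. Those loops can then differ from crystal to crystal and flood the analysis with false events, however good the diffraction. In that case you would grow new crystals with saturating cofactor.

Now look at how this oxidase holds its FAD. The link is covalent, and every subunit has one. Nobody added cofactor, but these are already holo crystals. There is no vacant site for extra FAD to fill, and soaking cannot wash the flavin out.

So the team runs an ordinary screen. They leave out substrates and inhibitors, check that diffraction survives the soak, and collect about 40 solvent-only datasets along with the first fragments. They complete the ground-state model, soak the rest of the library and inspect the event maps. Convincing binders then go into an activity assay, because binding alone does not show inhibition.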